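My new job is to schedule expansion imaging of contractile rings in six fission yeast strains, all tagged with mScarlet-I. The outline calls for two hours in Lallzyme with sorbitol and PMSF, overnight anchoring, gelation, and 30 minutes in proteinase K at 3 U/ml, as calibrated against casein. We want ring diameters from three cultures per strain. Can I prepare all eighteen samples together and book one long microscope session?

Weak proteinase K stock would be the obvious danger to so large a batch, but the dose is set by measured activity.

What gives me pause is that we would be switching off a contaminant just before asking a very light treatment to finish the job. If contaminant and treatment attack the same material, the real dose is their sum. Removing one lowers it, although the number in the protocol stays the same.

Here the material is the fixed protein that holds each cell together. Lallzyme has a little protease in it, and I assume the PMSF is meant to shield the tag. Yet with only 3 U/ml proteinase K to follow, inhibited cells stay small, warp, or reach two- to threefold instead of fivefold. I could arrive at the microscope with eighteen samples and no trustworthy diameter. The mechanism is inferred, but Lallzyme's protease probably provides homogenization that this recipe needs.

I'll therefore strike out the PMSF before booking anything. To preserve fluorescence, I'll allow no detergent ahead of wall digestion and put 0.05% fresh glutathione in the gel, going no higher because more only softens it. The first two days go to a single pilot culture, in which cell width and nuclear diameter should both increase about fivefold. If they don't, I'll retitrate proteinase K. Once they do, I'll book three runs, each containing all six strains digested without inhibitor.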